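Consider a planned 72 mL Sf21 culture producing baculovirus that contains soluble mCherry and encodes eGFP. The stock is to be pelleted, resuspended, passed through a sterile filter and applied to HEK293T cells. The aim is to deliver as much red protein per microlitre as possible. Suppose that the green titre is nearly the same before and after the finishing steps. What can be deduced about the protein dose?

The two colours arise by different routes. Green appears when a particle delivers DNA that the cell expresses, whereas early red comes from protein that was physically carried in.

Let T be the transducing units per microlitre and P the protein delivered per microlitre. For a non-saturating volume V, the number of green cells reflects V × T, and the red signal above background reflects V × P.

Now define c = P/T, the stock's protein delivery per transducing unit. Since P = T × c, any handling step obeys this relation:

P(after)/P(before) = [T(after)/T(before)] × [c(after)/c(before)].

Titration supplies only the first factor. Inferring protein dose from it assumes that the second factor is one, and filtration of this concentrate breaks that assumption. Protein delivery falls severely while titre falls only slightly, so most of the loss lies in c, and bulk removal of transducing virus cannot account for it.

The filter might shear envelopes and release their contents, or it might retain cargo-rich material that adds little to T. Either would lower c, and omitting the step avoids the loss in both cases.

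It follows that handling must be judged with two measurements. Use flow cytometry to read mCherry at 4–8 hours and eGFP at 24 hours, their respective peaks.

It also follows that the filter must come out of the end of the procedure. Stocks filtered only while dilute deliver both protein and DNA well, although whether that early pass costs some cargo is unsettled. Removing the last barrier to contamination makes aseptic work necessary from then on.

For this culture, therefore, clarify at 4,000 × g for 10 minutes and pass the supernatant through 0.45 µm PVDF. Divide it into two portions of about 36 mL and pellet at 80,000 × g for 90 minutes. Resuspend each in 1 mL of ice-cold sterile PBS, pH 7.4, and apply it unfiltered.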